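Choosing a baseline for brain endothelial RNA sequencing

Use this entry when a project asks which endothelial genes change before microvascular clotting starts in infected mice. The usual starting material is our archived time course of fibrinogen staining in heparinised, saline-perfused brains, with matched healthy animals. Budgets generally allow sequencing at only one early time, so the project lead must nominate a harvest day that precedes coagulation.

1. **Never choose the day from negative archive slides alone.** Perfusion probably strips out early mobile coagula, so genes apparently changing before clotting could be responding to it.
2. **Check candidate days in living mice without heparin.** This step matters most because it leaves transient coagula observable. Include healthy controls.
3. **Label clots and plasma to distinguish aggregation from flow.** Give green fluorescent fibrinogen intravenously (100 µL, 1.5 mg/mL) 48 and 24 hours ahead. Use intraperitoneal 2% Evans blue (4 mL/kg) for plasma.
4. **Thin the skull under anaesthesia, with breaks and irrigation.** Heat injures vessels.
5. **Take two-photon stacks at four to six locations and film for 15–45 minutes.** Snapshots miss brief events. List moving aggregates, fixed occlusions and dark unflowing segments separately.
6. **Perfuse and stain afterwards.** Evidence for washout is indirect, so check what our histology misses.
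7. **Harvest before the first excess over controls, judged per animal.** If every candidate day is positive, test earlier ones. This supports a baseline for superficial cortex only, because imaging cannot reach deeper.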